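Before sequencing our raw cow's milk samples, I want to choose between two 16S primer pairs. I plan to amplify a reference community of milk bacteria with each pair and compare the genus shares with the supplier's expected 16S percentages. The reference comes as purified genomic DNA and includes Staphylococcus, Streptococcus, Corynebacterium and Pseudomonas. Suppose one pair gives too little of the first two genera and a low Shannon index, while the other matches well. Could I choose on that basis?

That pattern reminds me of a lysis effect. In raw milk with fat, casein and cow DNA removed, bead-beating by itself gives smaller shares of those two genera and less diversity than enzymes, heat and shorter beating used together. It isn't consistent across labs, so it is something to check with and without enzymes when I extract actual cells.

My reference, though, is already purified DNA. It goes straight into PCR, with no walls to break and no beating step. Both primer pairs receive the same template, so extraction cannot explain a difference between them, and digesting it would achieve nothing.

I can read this comparison in the normal way. I'll set up replicate reactions from one well-mixed tube, give each pair its appropriate cycling conditions, and include no-template controls. Then I'll sequence them together and classify the reads against the same database. If one pair repeatedly lands closer to the expected percentages, that is the pair I'll order for the project.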